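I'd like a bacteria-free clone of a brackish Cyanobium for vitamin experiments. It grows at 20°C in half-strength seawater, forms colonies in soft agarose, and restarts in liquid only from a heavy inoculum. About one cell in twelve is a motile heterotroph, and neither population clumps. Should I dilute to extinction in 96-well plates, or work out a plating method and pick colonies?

**Best answer:** Your need for a heavy inoculum hints that the cells depend on the company you want to remove. When that is so, isolating a cell also takes away its support, and the survivors tend to be those that kept a companion. A loose gel preserves the support, but probably lets companions swim to the colonies.

Here, dilution could give you mostly empty wells and a few contaminated ones, while ordinary pour plates could give mixed colonies. You might decide that the strain can't be purified. Both difficulties occur with marine Synechococcus, though for your Cyanobium they are only suspicions.

I would plate, with a membrane that passes chemicals from living helpers but holds back their cells. Make 0.3% low-melting-point agarose in your medium, with 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, add 100,000 cells/mL of a heterotroph isolated from your culture. Once it sets, lay on a 0.2 µm polyethersulfone filter and immediately apply 10 µL spots averaging 5, 2.5 and 1.25 cyanobacteria. Dry them completely in a laminar flow hood, for 30–60 minutes, to strand any swimmers.

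Include separate undiluted spots, which should show within about two weeks whether your organism tolerates the arrangement. Allow four to six for single colonies. Counts near the input would support single-cell origin. Pick many from the most dilute spots, and keep those that leave broth clear for three days and show no SYBR-stained cells lacking chlorophyll.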